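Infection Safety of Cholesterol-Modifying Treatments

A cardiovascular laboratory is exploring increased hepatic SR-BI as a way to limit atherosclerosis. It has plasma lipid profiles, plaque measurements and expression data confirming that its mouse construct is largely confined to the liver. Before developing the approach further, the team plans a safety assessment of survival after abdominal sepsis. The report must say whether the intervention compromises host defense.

Include steroid replacement and vehicle groups for both overexpressers and controls, and examine the adrenals first. A construct confined to the liver can still nearly exhaust resting adrenal lipid, probably by diverting HDL cholesterol. An inadequate stress hormone response could then be misreported as immune toxicity.

Measure Oil Red O droplet area as a percentage of adrenal cortex at baseline and 24 hours into sepsis. Plasma HDL cannot substitute for this. Compare septic corticosterone between genotypes, since even an inadequate response may rise above baseline.

Immediately after surgery, give 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously in 20 mL/kg saline containing 3% dimethyl sulfoxide. Continue with half doses daily for four more days, and give vehicle on the same schedule.

Compare each treated group with vehicle recipients of its own genotype. Steroids can worsen control survival, so equal survival under treatment proves little. A benefit accompanied by lipid and hormone deficits suggests an endocrine hazard, whereas benefit alone could reflect direct suppression of inflammation. Supporting evidence is sparse and restricted to males, so check each line and sex.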